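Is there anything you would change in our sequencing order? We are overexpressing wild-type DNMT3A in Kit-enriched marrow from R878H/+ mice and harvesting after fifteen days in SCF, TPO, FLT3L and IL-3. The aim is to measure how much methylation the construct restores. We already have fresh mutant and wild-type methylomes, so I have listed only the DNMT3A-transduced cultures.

Most people would start by subtracting the fresh mutant value, but that overstates rescue. R878H/+ cells keep enough DNMT3A activity to remethylate partly on their own, probably because cytokine culture maintains its expression. Add day-fifteen empty-vector cultures from the same mice. Over your hypomethylated regions, report (treated − C)/(W − C), where C is that control and W is fresh wild type. The size of the rise is uncertain, so until you have measured it, allow for losing half the gap, which means about four times the replicates.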